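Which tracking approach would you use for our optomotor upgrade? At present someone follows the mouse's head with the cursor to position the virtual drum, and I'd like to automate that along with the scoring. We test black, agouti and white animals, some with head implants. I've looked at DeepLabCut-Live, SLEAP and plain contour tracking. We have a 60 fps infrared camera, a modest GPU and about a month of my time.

I'd use DeepLabCut-Live with a small network such as MobileNetV2. It copes with mixed coats and implants, which tend to break contour tracking. SLEAP is equally reasonable if your lab already knows it, while contours are best kept for unimplanted mice on a contrasting background.

I'd spend the four weeks like this:

1. Label the nose, ears, neck and tail base in 300 to 500 frames covering every coat and implant type, including grooming and rearing. Fix the lighting first, with exposures around 2 to 4 ms.
2. Train, correct the failures and test on unseen animals. Crop to the platform until inference keeps up with 60 fps.
3. Center the drum between the ears, but make it follow slowly. Fast shifts can startle the mouse like a looming object, and its reaction moves the drum again. Start by averaging position over about 0.7 seconds (40 frames), lengthen that if live mice jerk after shifts, then fix it across groups. Hold position when confidence drops, and never let head angle rotate the grating.
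4. Score offline from head angles that bypass this averaging, dividing time spent turning with the drum by time turning against it, counting head speeds of roughly 2 to 14 degrees per second for a 12 degree per second stimulus. Compare thresholds with manual scoring in about ten mice, including blank trials.

Before labeling, check that the camera can't see the gratings, and add an infrared pass filter if it can. If live tracking proves too slow, keep cursor centering and you'll still have automated scoring.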